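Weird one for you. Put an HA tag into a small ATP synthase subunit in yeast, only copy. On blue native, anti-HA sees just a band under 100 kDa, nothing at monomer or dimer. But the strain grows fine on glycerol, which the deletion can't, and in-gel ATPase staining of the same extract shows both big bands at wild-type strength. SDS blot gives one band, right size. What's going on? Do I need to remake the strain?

You probably don't need to remake it. Growth and ATPase staining show that the enzyme assembles and works, leaving two likely explanations:

- Most likely, HA is buried in the complex, so the antibody sees only a small unassembled pool. Soak the gel in 1% SDS for 15 minutes before transfer to expose it.
- The tagged subunit may come off during extraction or electrophoresis. Try digitonin at about 2 g/g protein and less Coomassie, or clear native.

To distinguish them, run a native lane into a second SDS dimension and probe for HA, then Atp2. HA spots aligned with the monomer and dimer mean masking, whereas HA only at the low position means the subunit has come off. I'd move the tag or lengthen the linker only if you need native pulldowns and a trial fails.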